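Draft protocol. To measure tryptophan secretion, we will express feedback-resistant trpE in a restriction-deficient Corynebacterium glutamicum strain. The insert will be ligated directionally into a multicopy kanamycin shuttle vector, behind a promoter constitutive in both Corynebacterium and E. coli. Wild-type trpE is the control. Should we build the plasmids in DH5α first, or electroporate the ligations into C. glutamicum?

Comments. Destruction of incoming DNA is the familiar concern, but your recipient is restriction-deficient.

The first route, though, asks a temporary carrier to tolerate continuous, unregulated enzyme activity. Such a burden can remove precisely those cells that received the right construct. DH5α might lose chorismate to your variant and return only broken copies, which would understate secretion.

Feedback-resistant mycobacterial trpE under hsp60 can be unobtainable in DH5α, probably through toxicity, even with rich medium and no partner subunit. Direct transformation of the mycobacterium recovers it. Your construct may behave differently, but I favour the second route.

1. Desalt most of the variant ligation and electroporate C. glutamicum with your usual settings.
2. Plate the whole recovery, since ligations transform poorly.
3. Test a little of both ligations in DH5α. Obtaining only the wild type would suggest selection against the variant.
4. Verify Corynebacterium colonies by junction PCR, and sequence the promoter and insert from amplicons.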